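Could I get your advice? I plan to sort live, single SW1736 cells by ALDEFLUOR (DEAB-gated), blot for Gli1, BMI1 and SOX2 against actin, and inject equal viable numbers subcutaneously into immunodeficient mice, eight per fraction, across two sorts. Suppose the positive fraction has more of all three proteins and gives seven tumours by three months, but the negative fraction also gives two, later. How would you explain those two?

I'll follow a tumour-founding cell from the flask to the mouse. First it has to convert the substrate and retain the fluorescent product. If it pumps the product out, or is passing through a spell of low ALDH activity, it lands in the negative tube with its abilities intact. Cold assay buffer limits efflux, but the DEAB gate still only draws a line through a continuous, changeable activity.

At the sorter, a truly positive cell could go into the wrong tube. Could that explain both tumours? On a rough single-hit model, seven takes in eight implies about 2.1 effective founders per injection, and two in eight implies about 0.29. Contamination alone would then require around 14% positive cells in the negative fraction, against perhaps 1–2% or less from a good sort. Eight mice leave that estimate loose, but carry-over isn't my leading explanation.

Next, the blot averages over the tube, so lower Gli1, BMI1 and SOX2 could conceal a minority with plenty of all three. Once injected, many cells die, and the survivors have three months to grow as they are or regain ALDH activity. Fewer founders, slower growth and time spent switching state would all produce later tumours, so I can't use the delay to choose between them.

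I would explain the two as the expected result of enrichment: the negative fraction most likely retains real but lower tumour-initiating capacity, very roughly sevenfold lower, possibly through cells returning to an ALDH-positive state. I'd check post-sort purity, see whether both tumours came from one sort, and repeat ALDEFLUOR on their human cells. Finding positive cells there would fit either switching or carry-over, so to separate those I'd run a limiting dilution with double-sorted negatives, alone and spiked with labelled positives at the measured contamination level.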